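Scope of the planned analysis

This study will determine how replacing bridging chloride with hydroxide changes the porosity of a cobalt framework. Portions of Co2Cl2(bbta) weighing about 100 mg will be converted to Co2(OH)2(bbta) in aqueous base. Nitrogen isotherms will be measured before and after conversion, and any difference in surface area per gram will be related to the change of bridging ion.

A hasty comparison could credit the bridging ion with a change caused by a second solid. Exchange in aqueous KOH can leave significant Co(OH)2, which counts toward sample mass even though chloride is gone and framework reflections remain. Because this rests on few diffraction observations and laboratories disagree, we will check every batch.

Our principal safeguard is exchange with ammonia, which largely avoids the impurity. Each portion will receive three successive 24-hour treatments in 100 mL of fresh 1 M aqueous ammonia at room temperature. It will then stand in water for three days, changed daily until no longer basic, before filtration, a methanol rinse and 12 hours under vacuum at 160 °C. Products will be stored under nitrogen.

We will measure residual chlorine and collect fluorescence-suppressed powder patterns before examining the isotherms. We expect chlorine below 0.01%, no detectable Co(OH)2, and BET areas near 1500 m²/g. Batches showing Co(OH)2 or incomplete exchange will be reported and remade, and those passing both checks will enter the porosity comparison.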